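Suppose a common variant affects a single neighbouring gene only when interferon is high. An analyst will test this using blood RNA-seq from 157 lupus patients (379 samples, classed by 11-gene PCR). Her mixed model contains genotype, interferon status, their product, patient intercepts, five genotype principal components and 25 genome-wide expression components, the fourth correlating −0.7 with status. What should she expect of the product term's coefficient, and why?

Correction with expression principal components was developed for mapping local genetic effects in bulk expression data, where batch, cell composition and physiological state obscure small allelic differences. It relies on the unwanted variation being shared across many genes, while the genetic effect is too narrow to shape a component. Lupus blood has a strong shared interferon programme, but this variant affects only one neighbouring gene, so that condition holds.

The fourth component might nevertheless seem to remove the signal, since it shares about half its variance with interferon status. What it absorbs, however, is the response common to all genotypes. That roughly doubles the variance of the status main effect and may shrink its estimate. The product term instead measures how the genotype slope differs between high and low samples. To absorb that, the components would have to track genotype specifically within the high group, as they might for a variant controlling a whole interferon network. One gene among thousands contributes negligibly, and 25 components cost few degrees of freedom with 379 samples.

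A second consideration is that the PCR classes divide a continuous response. Misclassified samples would pull the two slopes together, but erasing the contrast would require the classes to be nearly uninformative. An 11-gene score of the strong, often bimodal lupus signature should separate them well, leaving modest attenuation at most.

She should therefore expect a nonzero coefficient with the sign of the allele's effect under high interferon, and a size close to that per-allele effect. With low status coded as zero, the genotype main effect should be near zero. The components should generally improve precision by removing background variation, and the patient intercepts accommodate repeated sampling. Significance will depend on effect size and the numbers of each genotype in both states, but the model is appropriate as it stands.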